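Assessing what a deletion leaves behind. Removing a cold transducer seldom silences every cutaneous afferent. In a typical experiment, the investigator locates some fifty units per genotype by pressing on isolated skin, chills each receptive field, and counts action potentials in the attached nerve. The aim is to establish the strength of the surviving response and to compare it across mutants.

Such sampling can overlook a class as frequent as 3/n, or about 6%, whether or not it responds to pressure. When that class fires intensely, residual sensitivity is underestimated and distinct mutants appear equivalent.

Each genotype therefore also needs a thermal search. With skin held at 33–35°C to uncover warm thresholds, ice is passed closely over the corium without contact. Briskly responding units are isolated, rewarmed and given controlled cooling. At least 100 filaments are screened per mutant. Since this procedure selects strong responders, only the mechanical sample is used to estimate prevalence.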